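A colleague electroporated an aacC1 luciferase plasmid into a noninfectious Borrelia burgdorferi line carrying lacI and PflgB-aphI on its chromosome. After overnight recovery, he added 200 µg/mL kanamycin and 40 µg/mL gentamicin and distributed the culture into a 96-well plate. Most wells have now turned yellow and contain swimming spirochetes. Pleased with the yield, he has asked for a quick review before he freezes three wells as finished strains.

These wells cannot yet be called transformants. The parent's kanamycin cassette can make it about four times more tolerant of gentamicin, so that inhibition takes around 80 µg/mL instead of 20. His plate could look like this even if no plasmid had entered.

He should passage the candidates beside the untransformed lacI line, at matching densities, in 200 µg/mL kanamycin and at least 80 µg/mL gentamicin. He should keep only those that grow where the parent fails and that test positive for the construct by PCR.

Before another electroporation, he should establish the dose on that same parent. This takes duplicate twofold gentamicin dilutions, with unmarked and aacC1 strains as controls. He should inspect motility after four or more days and medium color several days later. The lowest concentration with no motile cells and no shift from red is his minimum.

Doubling it, for example to 160 µg/mL, is sensible because aacC1 protects against several hundred. That margin is unproven in real selections, so a no-DNA control should accompany the repeat from start to finish.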